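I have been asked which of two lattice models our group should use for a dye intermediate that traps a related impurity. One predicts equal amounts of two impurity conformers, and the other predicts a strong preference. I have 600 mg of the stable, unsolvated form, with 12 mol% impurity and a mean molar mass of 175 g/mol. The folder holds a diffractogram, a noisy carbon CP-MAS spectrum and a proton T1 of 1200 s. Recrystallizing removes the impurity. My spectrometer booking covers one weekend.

The natural first move is to pack the rotor and average until Monday. But at a delay of 1.3 T1, 60 hours buys me about 140 scans, and I would be choosing a model by fitting noise. Sensitivity in a fixed time goes as 1/√T1, so T1 is what I must change.

I can't introduce a relaxation agent from solution without losing the impurity. Fortunately, hard dry milling with copper(II) chloride can bring a T1 like mine down to around a second and leave the polymorph intact. Spin diffusion probably lets the copper relax protons it never touches. That could give me some thirty times the signal-to-noise, so here is my plan.

1. I will record a fresh powder pattern and keep half the batch untreated.
2. To 200 mg I will add anhydrous CuCl2 at a mole fraction of 0.016. That requires 200 × (134.45/175) × 0.016/0.984, or 2.5 mg.
3. I will ball-mill at 30 Hz for 30 minutes, with no liquid.
4. I will check the pattern for new phases, an amorphous halo and shifted reflections, since shifts could mean that impurity has left the lattice. Any change means a new portion and gentler milling.
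5. I will run saturation recovery with logarithmic delays from 0.01 to 30 s, plus a few very long ones to catch poorly doped grains. Slow recovery calls for more milling or copper, followed by another look at structure and linewidths.
6. I will acquire at 1.3 times the new T1 and fit the conformer peaks. If T1 is 1 s, 36,000 scans take 13 hours.

The recipe has little testing behind it, and my compound might react with copper or amorphize. Milling could also alter conformer populations without changing the pattern. Before recommending a model, I will seek an occupancy refinement on an undoped crystal.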